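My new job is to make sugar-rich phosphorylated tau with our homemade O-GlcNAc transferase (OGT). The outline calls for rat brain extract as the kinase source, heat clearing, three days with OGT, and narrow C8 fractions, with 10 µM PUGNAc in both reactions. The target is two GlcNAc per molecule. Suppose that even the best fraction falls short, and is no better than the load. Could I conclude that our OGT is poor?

The extract's O-GlcNAcase is the obvious suspect, but PUGNAc is there to inhibit it.

What bothers me is that I'd be judging a reaction through a separation, using material made heterogeneous by something else. A well-modified minority only shows up as a good fraction if its members travel together. Give them assorted other properties and they may disperse among everything else.

Brain kinases will give me assorted phosphoforms, and these probably conceal the modest shift due to GlcNAc. Whatever the explanation, phosphorylated tau shows no detectable sugar enrichment on C8. Good OGT also leaves tau incompletely modified, so I could get exactly this result and condemn a healthy enzyme batch.

The target is realistic if I fractionate before there is any phosphate. I'll give unmodified tau its three days with OGT, select C8 fractions by MALDI-TOF, and desalt and reglycosylate the poor ones. From 10 mg, two rounds should provide about 3 mg averaging two sugars. Even heavy prior phosphorylation by ERK2 buys only around 1.4-fold more glycosylation, and brain extract buys less, while prior sugar costs little phosphate overall, although neighbouring sites may drop. The extract therefore comes last, still with 10 µM PUGNAc, and I'll keep all the tau from that reaction.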